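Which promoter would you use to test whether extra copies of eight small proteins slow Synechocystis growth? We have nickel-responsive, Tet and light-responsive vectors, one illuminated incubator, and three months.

I'd use the nickel-responsive promoter, assuming it's PnrsB. It has low leak and strong, tunable induction in Synechocystis, so you can recover strains carrying inhibitory genes and grow induced and uninduced cultures side by side. Anhydrotetracycline degrades under illumination, while light induction changes growth itself and is awkward with one incubator.

First test the empty-vector strain at 0, 1, 2.5, 5 and 10 µM nickel, and take the highest dose that leaves growth unchanged, probably around 2.5 to 5 µM. Include a fluorescent reporter strain to confirm induction. The cobalt in BG-11 can cause slight leak, so reduce it if a construct is hard to recover.

Build all eight in parallel with the same ribosome binding site, ideally on a replicating plasmid to avoid segregation. Allow five to six weeks for verified strains. Then grow three independent clones each, with and without nickel, at 30°C and about 50 µmol photons per square meter per second. Start at an OD750 of 0.05 and read daily for a week, rotating flask positions because uneven lighting can mimic a modest defect. If space is tight, screen by spot dilutions first.

Confirm protein production before trusting a negative. Tet is the fallback if your proteins affect metal handling, but you'll need to replenish the inducer.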